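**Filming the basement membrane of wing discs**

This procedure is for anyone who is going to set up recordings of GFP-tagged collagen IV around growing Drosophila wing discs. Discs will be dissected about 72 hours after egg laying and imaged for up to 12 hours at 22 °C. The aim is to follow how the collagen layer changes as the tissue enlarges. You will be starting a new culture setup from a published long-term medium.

1. Add adenosine deaminase to 8.3 ng/ml (41.5 µl of fresh 10 µg/ml dilution per 50 ml). Hands-on experience suggests that young discs culture better with it than in base medium alone.
2. Omit methoprene, which has made no noticeable improvement.
3. Plot clone volumes hourly, because averages can mask stalled growth.
4. If growth stops, test siblings with enzyme or vehicle before calling the arrest intrinsic. Use one medium batch on two days, and compare growth at 8–12 hours. Keep the enzyme if it does better.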